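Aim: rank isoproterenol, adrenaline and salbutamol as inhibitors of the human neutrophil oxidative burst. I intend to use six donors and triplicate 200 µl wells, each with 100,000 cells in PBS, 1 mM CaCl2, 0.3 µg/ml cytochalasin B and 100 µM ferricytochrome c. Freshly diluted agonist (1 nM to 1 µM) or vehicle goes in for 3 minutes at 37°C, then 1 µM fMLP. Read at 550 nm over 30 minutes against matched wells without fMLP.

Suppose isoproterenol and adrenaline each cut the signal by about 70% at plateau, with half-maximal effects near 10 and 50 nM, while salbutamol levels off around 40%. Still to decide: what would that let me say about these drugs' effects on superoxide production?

Your signal measures superoxide captured by cytochrome c, so it is worth asking whether the drugs could intercept it. Isoproterenol and adrenaline are oxidisable catechols and salbutamol is not, so scavenging could in principle favour the first two. However, at their half-maximal concentrations, cytochrome c outnumbers them 10,000-fold and 2,000-fold, and it still has a 100-fold excess at your top dose. It reacts rapidly with superoxide, and the catechols would have to react thousands of times faster to explain those potencies, which is implausible. Your cells should also generate roughly several micromolar superoxide, far more than tens of nanomolar drug could consume. Nor would simple scavenging level off at 70%.

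Catechols can also reduce cytochrome c directly, but the contribution should be small at these doses, and drug-matched wells without fMLP will largely subtract it.

You could therefore say that all three drugs inhibit fMLP-stimulated superoxide production in cytochalasin B-treated neutrophils. Isoproterenol is about five times as potent as adrenaline, with the same maximal inhibition of about 70%. Salbutamol has lower efficacy, reaching a little under 60% of their effect, and you would need its own half-maximal concentration to rank its potency. This is the pattern expected from β2-adrenoceptor activation with salbutamol acting as a partial agonist. A rightward shift with a β2 antagonist would establish the receptor assignment, but you do not need that to report the inhibition and ranking.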